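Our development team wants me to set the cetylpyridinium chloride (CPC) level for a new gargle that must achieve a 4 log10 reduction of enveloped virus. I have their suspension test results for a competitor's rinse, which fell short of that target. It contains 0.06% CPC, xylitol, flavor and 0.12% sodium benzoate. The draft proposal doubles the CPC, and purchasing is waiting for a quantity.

The usual approach is to scale up from the competitor's dose, but that assumes its CPC was working at full strength. Benzoate can suppress CPC substantially, and here it is in molar excess, at roughly 8 mM against 2 mM. We might add cost and irritation when changing the preservative would do.

Before choosing a dose, I need a concentration series of CPC alone that includes 0.06%. Beside it I will run the competitor's rinse, 0.06% CPC with 0.12% sodium benzoate, and our proposed base with and without CPC. All will share the same pH, soil, contact time and validated stopping procedure.

I will compare log10(control titer / treated titer), shortening exposure if the detection limit hides differences. If plain CPC passes and benzoate drags it down to the competitor's level, I will propose another preservative and test that finished gargle.

The evidence for this interaction is too narrow to calculate a dose from. Purchasing should wait, because our only figure probably undersells CPC.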